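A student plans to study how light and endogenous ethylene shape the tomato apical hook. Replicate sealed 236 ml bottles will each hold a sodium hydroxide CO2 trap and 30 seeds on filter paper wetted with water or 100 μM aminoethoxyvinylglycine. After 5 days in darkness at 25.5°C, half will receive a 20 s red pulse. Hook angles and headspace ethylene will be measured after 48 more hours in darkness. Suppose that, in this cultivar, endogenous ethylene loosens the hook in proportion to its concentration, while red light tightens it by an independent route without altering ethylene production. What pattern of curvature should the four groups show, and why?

On your assumptions, ethylene accumulating in the water bottles will loosen the hooks, and aminoethoxyvinylglycine (AVG) will relieve that effect by inhibiting ACC synthase. AVG also inhibits other pyridoxal phosphate enzymes, including a tryptophan aminotransferase needed for auxin synthesis, so it could alter curvature independently. At 100 μM, some effect on growth is plausible. To reverse the prediction, however, it would have to weaken differential growth enough to outweigh the loss of most ethylene, which seems less likely in seedlings that still elongate well. Adding ethylene back to the concentration found in the water bottles would show how much of the AVG effect belongs to ethylene.

Sealing also limits oxygen, which both growth and ethylene synthesis need. Each bottle starts with about 49 ml. At a rough 2 to 4 μl per seedling per hour over five active days, 30 seedlings would use 7 to 15 ml. That is a noticeable decline, but it is unlikely to starve seedlings exposed on moist paper.

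The sodium hydroxide does not absorb ethylene, but it removes CO2, which activates ACC oxidase. It would have to nearly stop ethylene production to erase the contrast with AVG, and respiring tissue keeps generating its own internal CO2, so that is unlikely too.

I would therefore expect the tightest hooks with AVG plus red light and the most open hooks with water in darkness. AVG in darkness and water plus red light should fall between them, in an order that depends on the relative strengths of the two effects. Red light should add roughly the same curvature with or without AVG, unless the hook reaches a physical limit. Headspace ethylene should be higher with water, low with AVG and unchanged by the pulse, because AVG removes a loosening signal while light tightens the hook by a separate route.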